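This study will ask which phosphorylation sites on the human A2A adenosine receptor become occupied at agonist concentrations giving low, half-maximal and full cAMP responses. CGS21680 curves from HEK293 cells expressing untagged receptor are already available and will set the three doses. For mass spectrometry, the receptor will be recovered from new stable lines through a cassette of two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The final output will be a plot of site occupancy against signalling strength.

The planned doses are valid only if tagged and untagged receptors respond alike. Fusing this cassette to the long cytoplasmic tail would weaken agonist potency roughly twentyfold, placing the intended half-maximal dose near the foot of the curve. Antagonist affinity would give no warning. We will therefore use the order protein G domains, TEV site, SBP, receptor. The N-terminus tolerates this despite being short and lacking a signal peptide.

Before collecting spectra, we will measure Kd and Bmax by antagonist saturation binding in about three clones. Each will be paired with an untagged line of similar expression, so that spare receptors cannot mask poor coupling. Full cAMP curves will supply EC50(tagged)/EC50(untagged). A line will enter the analysis only if this ratio is near one, within clonal variation, and its maximum is comparable.

We will report the surface fraction beside the occupancies, because immature intracellular receptor also purifies. Normal cAMP signalling does not prove normal phosphorylation, so key sites will be checked on untagged receptor.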